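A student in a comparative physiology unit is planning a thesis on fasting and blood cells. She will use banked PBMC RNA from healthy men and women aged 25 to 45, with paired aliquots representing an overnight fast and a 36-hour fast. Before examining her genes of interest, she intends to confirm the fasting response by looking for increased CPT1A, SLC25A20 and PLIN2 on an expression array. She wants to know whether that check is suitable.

Question 1: When can these markers disguise a successful fast?

They can do so in PBMCs from young male C57BL/6 mice fasted for 24 hours, where Plin2 falls and the others don't clearly rise. Falling Srebf1, Insig1 and Scd1 confirm that response. Labs differ, so check both panels in your own fed and fasted mice.

Question 2: Which detail decides her case?

Her donors are healthy adult humans, in whom the longer fast raises all three markers.

Question 3: What should she do?

She should proceed as planned and accept an increase as confirmation.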